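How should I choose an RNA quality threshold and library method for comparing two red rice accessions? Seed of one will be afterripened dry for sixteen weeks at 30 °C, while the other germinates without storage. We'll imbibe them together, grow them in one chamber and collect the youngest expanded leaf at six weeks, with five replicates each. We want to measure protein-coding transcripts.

One group has an extra episode in its history, and such episodes can still show after conditions are made equal. Warm afterripening can leave imbibed red rice seeds with an RNA Integrity Number (RIN) near 6 or 7, about two units below dormant ones, so a routine threshold can exclude them all.

The proposed causes, storage damage and breakdown of stored transcripts, both need the sample to contain the seed's old RNA. Your leaves will form weeks after germination and make their own, so you won't be extracting the material that sat in storage.

Treat this as ordinary leaf RNA-seq. Freeze the tissue promptly, apply your facility's normal threshold, typically RIN 7 or 8, and make standard poly(A) libraries for both accessions.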